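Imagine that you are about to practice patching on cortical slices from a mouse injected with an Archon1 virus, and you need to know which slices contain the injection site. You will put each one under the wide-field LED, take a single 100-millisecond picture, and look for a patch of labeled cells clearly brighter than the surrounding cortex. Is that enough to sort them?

Yes, it is. Archon1 slice recordings under an LED can dim by a few percent over a few seconds, and that matters when you follow a voltage response of similar size through time. For that job you would subtract a matching sweep taken without stimulation.

But look at what you are collecting today. It is one picture, and you are comparing places within it. A few percent of dimming cannot make an obvious patch of labeled cells disappear. Take the picture, and keep the slices that show the patch.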